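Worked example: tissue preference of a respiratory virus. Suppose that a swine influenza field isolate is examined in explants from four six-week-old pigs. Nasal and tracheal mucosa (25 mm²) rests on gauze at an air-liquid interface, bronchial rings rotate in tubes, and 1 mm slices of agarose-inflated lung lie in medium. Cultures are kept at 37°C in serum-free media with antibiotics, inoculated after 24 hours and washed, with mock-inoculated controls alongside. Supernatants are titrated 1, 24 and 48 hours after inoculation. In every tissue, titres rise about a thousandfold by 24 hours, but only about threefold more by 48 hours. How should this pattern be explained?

A supernatant titre reflects the virus released so far, minus what has decayed or been removed. The thousandfold rise above the washed one-hour baseline is far too large for release of residual inoculum, so it demonstrates replication. The later threefold rise looks small on a logarithmic plot, but going from 1,000 to 3,000 units means that the second day added at least twice as much as the first, even before allowing for decay. A threefold difference is close to titration error in a single sample, but its consistency across tissues suggests continued production without further exponential expansion.

One alternative is that the explants are dying from excision, since the last sample is taken after 72 hours in culture. To explain the pattern, deterioration would have to remove much of the productive capacity on a similar schedule in four differently maintained tissues. That is unlikely. Mucosa at an air-liquid interface, rotating bronchial rings and thin lung slices are all arranged to preserve oxygenation and ordinarily remain viable for several days. Ciliary beating and histology in the mock cultures would confirm this. Cell death caused by the virus is a separate matter and is part of the infection itself.

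A small explant, meanwhile, contains a limited number of susceptible cells. With a replication cycle of roughly six to eight hours, influenza can reach many of them within a day. Interferon responses further restrict spread, infected cells eventually die, and released virus loses infectivity at 37°C.

The pattern is therefore best explained as ordinary productive growth approaching a plateau as accessible target cells are used up. The isolate replicates in all four tissues. Similar late titres do not establish equal preference, and any differences in growth rate would be clearer in samples taken before 24 hours.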